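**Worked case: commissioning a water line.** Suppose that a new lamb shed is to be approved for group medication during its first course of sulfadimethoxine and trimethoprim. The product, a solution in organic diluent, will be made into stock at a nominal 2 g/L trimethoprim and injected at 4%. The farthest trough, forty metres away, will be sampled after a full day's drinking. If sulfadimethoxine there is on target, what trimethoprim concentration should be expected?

A long pipe raises the question of whether medicated water has reached the end, but an on-target result at the last trough would answer it. The harder matter is predicting one solute from another after both have been held at high concentration and piped. Diluting a formulation in water weakens the solvent that kept its ingredients dissolved. The least soluble may then be retained in the system while the rest flow through.

Arithmetic gives 4% of 2 g/L, or 80 mg/L. Yet with such a stock, trough trimethoprim can be nearer 4 mg/L while sulfadimethoxine is satisfactory, probably because of precipitation. The shed could thus be approved for a treatment it cannot deliver. Evidence on the size of the loss is narrow, so the lower figure is no correction factor.

The answer is that trimethoprim may be far below 80 mg/L, and only assaying it at the trough will give the value. Neither the labelled ratio nor the appearance of fresh stock can substitute. Run the stock for its whole renewal interval in the farm's water and at shed temperature. Measure both ingredients in the tank and several troughs at about 1, 4, 8 and 12 hours and before renewal, and judge each against its own target before approving the line.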